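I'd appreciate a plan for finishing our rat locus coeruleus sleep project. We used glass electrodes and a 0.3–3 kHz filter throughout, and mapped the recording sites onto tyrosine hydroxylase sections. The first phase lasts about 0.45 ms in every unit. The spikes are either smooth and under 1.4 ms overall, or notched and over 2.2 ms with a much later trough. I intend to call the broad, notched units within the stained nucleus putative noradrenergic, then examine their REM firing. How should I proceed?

Your width and notch criteria are suitable for these recordings. They run into trouble when ordinary spikes stretch in all their phases until they are as wide as noradrenergic ones, or when likely noradrenergic cells have no notch. That is when it helps to divide onset-to-trough time by onset-to-zero-crossing time and look for values above about 1.7.

Your first phase is essentially the same length in every unit, so there is no overall stretching to cancel. Dividing by that constant would return the same two groups, and all your broad spikes are notched anyway. Carry on as follows.

1. Confirm that each average comes from a stable, well-isolated unit and that duration was measured between the same landmarks.
2. Put the width boundary in the empty interval, for example at 1.8 ms total duration. Settle this before viewing firing by state. The boundary belongs to your setup and may not transfer to another.
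3. Check each broad, notched unit against its histology. Call it putative noradrenergic if the site lies among tyrosine hydroxylase-positive neurons, and put every remaining unit in the other group.
4. Describe waking discharge as supporting evidence. You would expect about 1 Hz and a regular rhythm, with the standard deviation of the interspike intervals no more than half their mean.
5. Inspect waveforms from different states and firing rates to make sure that units stay in their groups. If any assignment is doubtful, run the analysis both ways.
6. Calculate each cell's waking, non-REM and REM rates, and compare the groups while allowing for several cells per animal. Keep qualifying cells that continue firing in REM, since that activity is what you are measuring.

Retain the word "putative" in your report. Shape and location do not prove a cell's transmitter, and you would need juxtacellular labeling with staining to establish its identity.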